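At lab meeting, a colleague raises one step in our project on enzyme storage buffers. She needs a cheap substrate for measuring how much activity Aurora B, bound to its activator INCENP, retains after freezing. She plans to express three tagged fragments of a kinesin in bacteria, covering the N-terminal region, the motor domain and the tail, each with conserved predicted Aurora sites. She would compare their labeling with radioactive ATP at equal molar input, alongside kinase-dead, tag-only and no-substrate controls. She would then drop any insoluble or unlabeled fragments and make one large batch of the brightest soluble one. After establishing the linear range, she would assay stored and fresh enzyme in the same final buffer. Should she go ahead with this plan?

What she needs is a substrate whose labeling tracks the amount of active kinase, so let's see whether picking the brightest fragment could fail at that. Cutting up a kinesin might expose sites that are normally buried, or separate a site from a docking region, and bacteria might leave a perfectly good substrate insoluble. Those would matter if she were mapping physiological phosphorylation. She is only choosing a reagent, so discarding a real target costs her nothing.

Could the brightest band be misleading? A contaminating bacterial kinase would show up with kinase-dead Aurora B, and labeling of the tag would show in the tag-only lane. I know Aurora B phosphorylates both itself and INCENP, but the no-substrate lane locates those bands. A fragment might also win simply by carrying more sites, which is useful signal as long as the response is proportional, and she is establishing the linear range.

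The motor domain gives me a moment's pause because it is an ATPase and could eat into the labeled ATP. Kinesins generally turn over slowly without microtubules, though, and serious depletion would make that fragment dimmer or bend its time course. Her selection and linearity check would already catch it.

Then there is the storage comparison itself. Glycerol or salt carried into the reaction could change the rate and masquerade as protection, but stored and fresh enzyme are assayed in the same final buffer. Variation between substrate preparations is removed by making one large batch. Might freezing separate the kinase from INCENP? If that lowers its activity, it is part of the loss she wants to measure. Likewise, any activity that recovers promptly on dilution is activity she can use after thawing.

It is possible that none of the three fragments will be both soluble and well labeled, but the small screen reveals that before she invests in the batch. I'm confident the design answers her question, and I would tell her to go ahead exactly as planned.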